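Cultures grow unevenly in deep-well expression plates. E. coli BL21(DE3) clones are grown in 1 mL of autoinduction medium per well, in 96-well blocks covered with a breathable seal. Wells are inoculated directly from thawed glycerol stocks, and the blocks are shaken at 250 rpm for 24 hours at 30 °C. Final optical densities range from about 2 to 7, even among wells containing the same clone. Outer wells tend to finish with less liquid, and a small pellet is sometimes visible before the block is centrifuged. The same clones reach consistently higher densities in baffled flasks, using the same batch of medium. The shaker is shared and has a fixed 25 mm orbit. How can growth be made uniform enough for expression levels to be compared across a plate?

The main problem is most likely inadequate mixing and oxygen transfer. Cells settling during shaking and better growth in baffled flasks both suggest that 1 mL at 250 rpm is barely moving. Uneven inocula and edge evaporation then add to the spread.

Reduce the volume to 400 to 500 µL in square 2 mL wells, which aerate much better than round ones. Raise the speed to 300 to 350 rpm if the shaker and its other users allow, and clamp the block firmly. The 25 mm orbit is workable. Test with dyed water first to confirm that the liquid swirls without wetting the seal, because a wet seal blocks gas exchange.

Stop inoculating directly from glycerol stocks, whose variable viable counts shift the time of autoinduction. Grow an overnight starter block to saturation in noninducing medium, such as LB with 0.5% glucose and antibiotic, then transfer 5 µL per well with a multichannel pipette.

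Evaporation matters more at lower volumes, so use a low-evaporation sandwich cover or put the block in a loosely closed, secured box with damp towels. If edge losses persist, fill the perimeter with water and use the inner 60 wells.

To check the changes, grow one clone throughout a block at 300, 500 and 1,000 µL, spreading each volume over inner and outer positions. Higher, tighter densities at lower volumes confirm oxygen limitation, a ring pattern indicates evaporation, and random scatter suggests inoculation or sampling. Resuspend fully and dilute tenfold before reading OD. Read at 24 and 30 hours to confirm that growth has levelled off, aiming for a coefficient of variation around 10%.

For the screen, place triplicates in scattered positions, include a reference clone on every block, and normalise expression to OD. Normalising will not correct for uneven induction, so if growth remains variable, switch to 24-well blocks with 2 mL per well, or use a high-speed plate shaker with a 3 mm orbit at about 1,000 rpm.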